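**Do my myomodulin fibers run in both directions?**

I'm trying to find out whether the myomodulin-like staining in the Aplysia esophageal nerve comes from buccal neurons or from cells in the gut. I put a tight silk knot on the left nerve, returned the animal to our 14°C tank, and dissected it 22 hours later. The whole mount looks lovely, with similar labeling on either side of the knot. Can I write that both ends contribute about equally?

You would be claiming two sources from a picture that a single source could easily produce. At 22 hours, severed axons can still hold their normal staining, and the pileup expected from fast transport may never become visible.

Repeat the operation and **leave the animal for 72 hours before fixation**. Don't compromise on 48, when changes are unreliable. You are waiting for disconnected fibers to lose their signal, probably as they degenerate.

Place the knot halfway from the ganglion to the first branches, and keep the right nerve untied. Fix and stain both while they are still joined to the ganglia, then check each left segment against the same stretch on the right. A dim ganglion segment means mostly peripheral somata, and a dim gut segment means mostly central ones. The other segment can stay at control brightness.

This schedule is not established for every peptide, so try a longer wait if nothing changes. Even then, a few persistent fibers don't prove dual origin. Test that with repeated biocytin backfills plus your antibody.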